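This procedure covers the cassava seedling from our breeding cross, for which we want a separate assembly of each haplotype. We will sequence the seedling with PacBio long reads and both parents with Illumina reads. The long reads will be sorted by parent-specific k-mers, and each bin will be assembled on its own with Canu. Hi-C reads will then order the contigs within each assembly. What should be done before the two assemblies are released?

Haplotigs can have ends that do not align to their primary contigs, and FALCON-Phase's default placement trims those ends, a loss known from one cassava assembly. Here, parental k-mers separate the reads before assembly, so that placement never runs.

1. Assemble each bin as planned, because the reads are already sorted by haplotype.
2. Run the usual Merqury evaluation with parental k-mers, because binning and assembly can still make errors.
3. Scaffold each haplotype and release both if routine checks pass, since there is no placement script to edit.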